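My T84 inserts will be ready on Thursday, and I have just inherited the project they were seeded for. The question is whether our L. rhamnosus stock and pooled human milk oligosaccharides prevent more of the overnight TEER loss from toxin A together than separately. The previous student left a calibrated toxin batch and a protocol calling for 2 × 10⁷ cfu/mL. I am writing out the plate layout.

I'll start near 10⁵ cfu/mL and test tenfold steps from 10³ to 10⁸, with and without oligosaccharides, all under toxin. Synergy can peak low and disappear above 10⁷, so the inherited dose could hide it. I'll keep the inoculum where combined protection most exceeds bacteria-only plus oligosaccharide-only protection. Good TEER without toxin won't guide me, because overdosed monolayers can look fine until challenged. Neither will acidity, because protective cultures can reach pH 5. Support for 10⁵ is limited, so I'll confirm my peak in a second run.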